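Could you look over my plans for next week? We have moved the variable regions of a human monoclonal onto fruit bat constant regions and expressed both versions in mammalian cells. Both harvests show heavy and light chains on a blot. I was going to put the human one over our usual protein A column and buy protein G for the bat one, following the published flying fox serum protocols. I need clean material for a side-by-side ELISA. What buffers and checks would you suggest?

Hold that order until you have identified the species and subclass of your Fc. Those protocols describe polyclonal serum, and their resin preference need not carry over to a single recombinant antibody. Black flying fox IgG1 can be purified in functional form on protein A as well as G, although flying fox serum favours G. Other subclasses in serum might account for the difference, but that is unconfirmed.

If yours is black flying fox IgG1, go straight to protein A. Otherwise, line up its Fc with human IgG1 and inspect the positions at the CH2–CH3 junction that touch each ligand. Try a resin whose contacts are mostly retained, without being put off by a few changes. For other bats this is only a prediction, so begin with an aliquot.

Clarify the harvest, save a sample and apply it to protein A, staying below capacity. Collect everything that runs through. Wash in 25 mM Tris, 25 mM NaCl, pH 7.4, then elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise straight away and transfer into PBS.

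Next, blot the starting sample, unbound material and eluate together. Judge capture by the heavy chain, as cells can secrete spare light chain that passes through regardless. This matters because the two resins are not known to give equal recovery. Buy protein G if plenty of intact antibody remains unbound, bearing in mind that it usually requires more acidic elution, around pH 2.7.

A reducing gel should show chains of roughly 50 and 25 kDa, with the bat heavy chain perhaps a little above the human one and the light chain a little below. The size-exclusion peak should match human IgG1.

Finally, verify that your ELISA secondary recognises the bat construct. Different secondaries can shift plateaus and apparent affinity, so a weaker curve is not sufficient reason to blame the column.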